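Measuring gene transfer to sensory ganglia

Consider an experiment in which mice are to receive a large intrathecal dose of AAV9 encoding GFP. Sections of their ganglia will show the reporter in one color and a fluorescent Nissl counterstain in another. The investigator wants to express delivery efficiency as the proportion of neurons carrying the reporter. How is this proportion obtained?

A counterstain gives a fair denominator only if it selects cells regardless of their transduction. In this preparation, some strongly GFP-positive neurons are Nissl-negative, and omitting them pulls the proportion down, though perhaps only slightly.

Nissl outlining remains the default, accompanied by a check on the highest-expressing ganglia. Use images without GFP saturation that would mask nuclei. If a of b outlined neurons contain GFP, and c further GFP-positive neurons have visible nuclei but no Nissl stain, compare a/b with (a + c)/(b + c). When the two lead to the same conclusion, a/b serves. When they do not, try the search across all samples and publish both, because the second is an unvalidated estimate that admits extra cells only if they are green and may therefore be biased upward.

Neither fraction accounts for neuronal loss. Some dorsal root ganglion neurons are replaced by satellite glial nodules after this treatment. Examine hematoxylin and eosin sections blind, scoring nodules and mononuclear infiltrates, and define the denominator as surviving neurons whenever lesions are found.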